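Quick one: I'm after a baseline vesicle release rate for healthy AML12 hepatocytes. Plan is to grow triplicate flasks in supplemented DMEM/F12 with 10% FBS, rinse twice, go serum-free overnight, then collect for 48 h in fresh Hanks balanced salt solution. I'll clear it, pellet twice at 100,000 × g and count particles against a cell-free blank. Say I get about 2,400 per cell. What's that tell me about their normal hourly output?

Dividing 2,400 by 48 gives 50 particles per cell per hour, but treating that as normal output assumes healthy cells releasing steadily throughout.

Serum withdrawal alone can be tolerable in complete medium. Hanks solution, however, also lacks amino acids and vitamins and contains only about 1 g/L glucose. Hepatocytes begin starvation autophagy within roughly an hour, altering the endosomal traffic that produces exosomes. Losing even 1% of their protein per hour would consume over a third during collection. After an already serum-free night, substantial injury and death are likely by 48 hours.

Dying cells release membrane fragments that survive clearing and pellet at 100,000 × g. If, illustratively, 10% of cells each shed 10,000 particles, they would supply 1,000 per starting cell, about 40% of the total. Counting only survivors would inflate the figure further, and the cell-free blank corrects neither effect.

The result is therefore an average recovery of 50 particles per cell per hour during severe starvation, and it does not establish normal output. For a baseline, collect in supplemented DMEM/F12 with vesicle-depleted serum and a matched blank, sampling at roughly 6, 12 and 24 hours. Confirm viability around 95% or better and take the rate from the linear portion.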